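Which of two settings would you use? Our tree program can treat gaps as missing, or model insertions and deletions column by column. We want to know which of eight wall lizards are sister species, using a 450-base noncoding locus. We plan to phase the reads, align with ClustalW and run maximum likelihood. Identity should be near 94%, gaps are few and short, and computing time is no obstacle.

Both settings will be working from a reconstruction, and they differ in how much they ask of it. Using more of a dataset helps if the additional features are trustworthy. If those are the very features that preprocessing distorts, the more ambitious analysis takes in misleading evidence along with the good.

Gap patterns are such a feature. ClustalW often accepts a mismatch where the true history calls for separate gapped columns. The indel model regards the unrelated bases so joined as descendants of one base, and builds an account of gains and losses around that error. Choosing it because it uses more information could slightly raise your chance of reporting the wrong sisters.

I would treat gaps as missing. It is natural to think that sequences 94% identical align well enough to preserve some of the indel model's benefit, but ClustalW can remove all of it and leave a deficit of a few percent. That margin is thinly supported, and can't tell you which tree is right at one locus. The indel model may win narrowly when substitutions are very scarce and gaps about as common, around 2% each, but your locus falls outside that range.

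Revisit the choice if you later need relative branch lengths, where the indel model can keep an advantage, or obtain the alignment by a different kind of method. For sister relationships from this ClustalW alignment, select the missing-data setting.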